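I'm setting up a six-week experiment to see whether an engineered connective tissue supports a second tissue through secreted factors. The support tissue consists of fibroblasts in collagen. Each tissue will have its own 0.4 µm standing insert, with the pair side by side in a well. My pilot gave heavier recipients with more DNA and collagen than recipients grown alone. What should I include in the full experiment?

Above all, make the fibroblasts traceable, using a stable fluorescent label or a species, sex or genotype difference. Dyes dilute over six weeks. Despite the membranes, fibroblasts can reach the other insert in around three weeks, adding the very weight, DNA and collagen you measure. Experience is mixed between labs and these precautions are unvalidated, so see what happens in your plates.

1. Include cell-free gels, and also source tissue beside an empty insert. Cells in that insert demonstrate crossover, but a clean one does not clear wells containing recipients.
2. Inspect floors, insert walls and recipients weekly, noting whether benefit appears before any cells arrive.
3. At harvest, image before rinsing and stain the floor and both membrane faces for nuclei. Test each recipient, surface included, for your marker against source and unexposed controls.
4. Report how often crossover occurred and the effect with and without those wells. If it occurs, try hanging inserts or fresh plates at feeding, then recheck.
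5. Add a filtered conditioned medium group. Success supports contact independence, while failure could reflect unstable factors or two-way signaling.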